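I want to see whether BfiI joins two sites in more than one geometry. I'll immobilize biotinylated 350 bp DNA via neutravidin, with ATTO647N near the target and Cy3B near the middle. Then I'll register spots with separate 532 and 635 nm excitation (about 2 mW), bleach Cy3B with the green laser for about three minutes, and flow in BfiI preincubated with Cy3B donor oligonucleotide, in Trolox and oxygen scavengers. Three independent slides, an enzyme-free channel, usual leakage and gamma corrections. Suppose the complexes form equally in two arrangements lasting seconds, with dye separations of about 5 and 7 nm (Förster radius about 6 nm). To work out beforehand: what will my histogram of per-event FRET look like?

Transfer efficiency follows E = 1/[1 + (r/R₀)⁶], so each arrangement gives its own level, provided the acceptor survives the bleaching step. ATTO647N is very photostable and absorbs at 532 nm at only a few percent of its peak. The original Cy3B is tens of nanometres away along the DNA, too far to excite it by transfer. Three minutes of green light should therefore spare most acceptors. Any that are lost would give donor-only events near zero, reducing my yield without moving the FRET peaks.

At 5 nm, E = 1/(1 + 0.335), or about 0.75. At 7 nm, E = 1/(1 + 2.52), or about 0.28. Events lasting seconds should provide enough photons for widths well below that gap of nearly 0.5. Since each event counts once and the arrangements form equally often, they will contribute similar numbers.

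I expect two well-separated peaks of roughly equal area, centred near 0.28 and 0.75.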